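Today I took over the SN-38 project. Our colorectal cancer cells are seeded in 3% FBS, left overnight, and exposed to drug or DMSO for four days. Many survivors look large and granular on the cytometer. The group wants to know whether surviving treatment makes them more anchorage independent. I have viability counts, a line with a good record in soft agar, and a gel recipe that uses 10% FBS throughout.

The natural first move is to plate survivors beside their DMSO partners and quote a fold increase. But five days in 3% serum might itself nearly abolish colony formation, and I cannot count on the rich gel to reverse that. Survivors could look greatly changed while doing no better than ordinary parental cells.

So I will keep that pair and start a second pair in 10% FBS on the same day. Support for this precaution is limited to one line, so I will first pilot untreated cells from both media. If they perform alike, the original pair will do.

At harvest I will retain the large, granular cells, which may be good colony formers. Each arm gets three counts and triplicate wells of 5,000 viable cells. On day 14 I will divide colonies by 5,000 and take SN-38 minus DMSO at each serum level.

If full-serum DMSO cells grow while viable low-serum ones fail, the baseline is suppressed. Beating that baseline alone could mean preserved or restored growth. I will claim a broader gain only if survivors lead in both pairs.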